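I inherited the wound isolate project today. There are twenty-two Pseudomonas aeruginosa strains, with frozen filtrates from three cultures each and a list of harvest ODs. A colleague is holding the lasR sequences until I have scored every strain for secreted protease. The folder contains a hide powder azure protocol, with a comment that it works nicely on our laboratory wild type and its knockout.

That comment only tells me about one genetic background. A clinical lasR mutant can lose most of its casein and elastin activity and still look ordinary on hide, so following the folder could leave me with false intact scores. I need milk agar for the combined action of enzymes such as AprA, LasB and protease IV, plus elastin mainly for LasB.

I'll equalize the filtrates by harvest OD, then put 30 µL on each 6 mm disk and measure the halos after 16 hours at 37°C. The same thaw will supply the Elastin-Congo Red tubes, which I'll spin and read at 495 nm. Both runs need medium blanks, heated filtrate, and serial wild-type dilutions for calibration.

I can't assume these assays catch every mutant, as the evidence is narrow and may not carry over to wound strains. I'll borrow clinical isogenic pairs, check that they separate, and draw my cutoffs in the gaps.

If both readings are low I'll score reduced, and if both hold up I'll score intact. Anything ambiguous gets another run before I ask for the sequences.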